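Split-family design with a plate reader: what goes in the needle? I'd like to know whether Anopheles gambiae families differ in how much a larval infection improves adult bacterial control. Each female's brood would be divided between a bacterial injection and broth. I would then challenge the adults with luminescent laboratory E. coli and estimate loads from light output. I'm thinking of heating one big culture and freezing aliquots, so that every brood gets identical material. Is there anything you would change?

Put live E. coli in the needle for the main treatment in every brood. In Anopheles gambiae, larvae given live cells become adults with roughly 60–80% fewer bacteria after an E. coli challenge. Heat-killed cells, much like a sterile wound, make almost no difference. Your aliquots would be consistent, but every family could look unresponsive even if they differ greatly in their response to infection. Reading light instead of colonies cannot recover an effect that was never induced.

I would run it this way.

1. Divide each brood among live E. coli, sterile LB and no injection. Where numbers allow, add the same culture heat-killed as a comparison.

2. Inject early fourth instars in the mesothorax with 69 nL of laboratory E. coli in LB, about 34,000 colony-forming units. For consistency, grow the culture the same way each day and plate a sample to check the dose. Use a nonluminescent strain here, since larval bacteria can carry over into the adult and would otherwise add to your signal.

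3. When adults are five days old, inject the live luminescent E. coli into the thorax.

4. Read loads 24 hours later, with light output calibrated against plate counts.

5. Within each family and sex, compare the live group with its broth-injected and untreated siblings. Your question is whether that difference varies among families, which is the family-by-treatment interaction.

The failure of killed cells is known for a single colony and a single dose heated at 95°C for 10 minutes, so a different preparation might behave differently. If frozen aliquots really matter to you, first split one cohort among your killed preparation, the same culture live, and broth. The aliquots are fine if both preparations lower adult loads similarly relative to broth. Until you have that result, run the families on live culture.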